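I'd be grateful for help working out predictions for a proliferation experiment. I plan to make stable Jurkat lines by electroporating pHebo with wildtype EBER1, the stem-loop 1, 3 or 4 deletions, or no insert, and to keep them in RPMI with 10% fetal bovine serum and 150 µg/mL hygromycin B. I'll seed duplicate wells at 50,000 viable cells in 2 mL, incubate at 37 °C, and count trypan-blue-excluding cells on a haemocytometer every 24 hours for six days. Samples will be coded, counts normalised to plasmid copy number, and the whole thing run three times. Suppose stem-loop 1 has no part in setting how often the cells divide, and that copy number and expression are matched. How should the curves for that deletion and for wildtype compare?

The two curves should overlap within counting error. Expect perhaps a short lag, then exponential growth with the same slope on a log plot. At a rough doubling time of 24 to 30 hours, both would go from 50,000 to around 1.5 to 3 million cells per well by day six, possibly flattening a little at the end.

Live counts reflect death as well as division, so the lines could separate if the deletion made cells die more readily. That would take a sizeable, sustained difference, though. An extra 1% dying each day would open a gap of only about 6% by day six, below the roughly 10 to 20% scatter of haemocytometer counts. These are established lines in full serum, past electroporation and initial selection, with no death stimulus applied to bring out a survival difference. They also carry the same resistance gene at matched copy number, so losses to hygromycin should be shared.

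With equal division rates, your prediction is the same doubling time and final yield for the stem-loop 1 deletion as for wildtype.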